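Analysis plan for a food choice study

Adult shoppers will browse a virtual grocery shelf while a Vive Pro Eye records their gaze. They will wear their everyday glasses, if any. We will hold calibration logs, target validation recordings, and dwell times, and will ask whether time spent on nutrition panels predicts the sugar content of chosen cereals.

An initial calibration failure will not justify exclusion, because eyeglass frames can trap the rubber flaps over the tracker's illuminators even when shoppers see normally. Staff will prewarm the headset against fog and fold the flaps away from the lenses at each fitting. Failures will count only after removal, inspection, refitting, and another attempt. We will log these attempts, since the precautions lack controlled testing. We expect most glasses wearers to calibrate but with worse accuracy and precision, so panel regions will be sized from pilot recordings that include them.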